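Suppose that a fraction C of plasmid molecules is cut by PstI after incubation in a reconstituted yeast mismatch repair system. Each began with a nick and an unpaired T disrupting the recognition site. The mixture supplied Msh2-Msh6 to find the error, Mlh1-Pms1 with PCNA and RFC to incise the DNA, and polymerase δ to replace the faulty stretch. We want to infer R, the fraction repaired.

Breaking DNA requires cutting both strands. After repair, PstI cuts both. Before repair, it can cut the insertion-free strand while a neighboring Mlh1-Pms1 nick supplies the other cut. Calling this second fraction B gives C ≈ R + B.

To measure B, block synthesis while preserving incision: leave out polymerase and nothing else. Then R ≈ C − B.

A tube without Msh2-Msh6 cannot supply B, because incision stops while strand displacement can rise, exaggerating background. Ask separately whether R requires mispair recognition by substituting the binding-defective Msh2-Msh6(F337A).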